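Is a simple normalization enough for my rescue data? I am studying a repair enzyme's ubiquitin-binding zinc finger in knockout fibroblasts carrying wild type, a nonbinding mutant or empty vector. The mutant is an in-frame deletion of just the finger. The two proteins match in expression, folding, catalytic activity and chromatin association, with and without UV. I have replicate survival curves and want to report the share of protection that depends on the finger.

Yes, go ahead with the three lines you have. Fit each survival curve, find the dose that leaves 37% of cells alive, and calculate (wild type − mutant)/(wild type − vector). Zero means that the mutant rescues fully, and one means that it does no better than vector. Do this within each independent experiment, then report the mean and its confidence interval.

This comparison can mislead when a point mutation leaves a damaged domain in the protein. Polη with a substituted zinc finger, for instance, can accumulate poorly on chromatin and protect less than a nuclear-targeted version with no finger. In that situation you need a deletion and chromatin measurements before interpreting the defect.

Your mutant, however, is already a clean deletion, and it reaches chromatin normally. There is no altered finger left to interfere, and you have removed no neighboring motifs that would need their own controls. Describe the result as the fraction of rescue lost on removing the finger, in these cells and under your assay conditions.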